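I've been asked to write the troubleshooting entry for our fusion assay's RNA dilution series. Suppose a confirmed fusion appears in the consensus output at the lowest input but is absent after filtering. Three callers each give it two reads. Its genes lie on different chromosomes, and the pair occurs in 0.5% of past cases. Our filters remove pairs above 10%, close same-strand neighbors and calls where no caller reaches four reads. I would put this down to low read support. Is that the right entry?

I should match the loss against each rule. A filter based on past calls can throw away a real fusion despite agreement among callers, as is known for one pair in a synthetic control. But that requires the pair to look common enough in the table to cross the cutoff.

Here it stands at 0.5%, far below 10%. Whether those few past calls were true or false, the frequency rule cannot have fired. The neighbor rule cannot apply to genes on different chromosomes either.

That leaves read support. Our rule asks for four reads from at least one caller, and the best any caller offers is two. I can't add their counts together, because the rule looks at each caller separately. This fully accounts for the loss, and read thresholds do sometimes remove real fusions.

Nothing in this example calls for investigating or rebuilding the table. I'll write the entry as planned, attributing the loss to insufficient supporting reads at the lowest input.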